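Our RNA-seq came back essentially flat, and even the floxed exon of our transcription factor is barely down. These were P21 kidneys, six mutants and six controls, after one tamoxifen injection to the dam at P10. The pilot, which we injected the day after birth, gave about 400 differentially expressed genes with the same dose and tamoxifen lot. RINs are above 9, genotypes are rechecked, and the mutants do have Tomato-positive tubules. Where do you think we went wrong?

Most likely very little of your gene was deleted. After one injection to the dam, kidney deletion can fall far faster with age than pup growth predicts, perhaps to about 1% by P10. Whether milk delivery, Cre activity or locus accessibility is responsible is unclear. Tomato reporters recombine much more readily than many floxed alleles, so red tubules don't establish deletion.

Two other causes are worth checking. Your driver may reach fewer of the relevant cells at P10, especially if it is active in nephron progenitors, which disappear within days of birth. Undeleted cells would then swamp the signal. Alternatively, the tamoxifen solution may have precipitated or degraded if it was stored since the pilot.

Compare Tomato coverage in sections from both cohorts, then measure deletion in their kidney DNA and in sorted Tomato-positive cells from a treated litter. Use a calibrated droplet PCR assay for the recombined junction, sensitive below 1%. Counting floxed exon copies misses small losses, and excised DNA can persist as circles that look undeleted. Little deletion in red cells points to underdosing or a resistant locus. Good deletion in a small red population means you need higher coverage or sorted cells for sequencing.

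Next time, dose pups directly with fresh tamoxifen, starting around 50 mg/kg daily on P10 to P12, and treat controls identically. This may not restore deletion, so confirm it at each induction age before making libraries. If coverage or deletion stays low, change driver or return to P1. If deletion is good and expression remains flat, the factor may matter mainly in the newborn kidney, but these data can't tell you that yet.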